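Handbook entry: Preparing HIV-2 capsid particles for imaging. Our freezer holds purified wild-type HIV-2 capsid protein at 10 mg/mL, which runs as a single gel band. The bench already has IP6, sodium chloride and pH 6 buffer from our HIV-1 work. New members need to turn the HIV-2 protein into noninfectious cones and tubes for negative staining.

Those bench stocks supply chloride, in which HIV-2 capsid protein fails to assemble, even at 3 M NaCl with IP6.

1. Use final concentrations of 1 M potassium glutamate and 1 mM IP6, because glutamate starts assembly within minutes.
2. Buffer with 50 mM potassium HEPES, pH 7.0, because the acidity that gives HIV-1 cones gives mostly spheres here.
3. Add protein last, to 200 µM, since assembly can begin immediately. Incubate for an hour at 37 °C.
4. Inspect grids beside an NaCl control, because results differ between laboratories.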